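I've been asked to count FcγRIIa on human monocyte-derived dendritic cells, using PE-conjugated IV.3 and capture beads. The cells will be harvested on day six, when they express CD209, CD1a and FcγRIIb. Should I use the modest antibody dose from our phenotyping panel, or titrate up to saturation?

Counting means filling every site, and these cells display a close relative of my target. An antibody that favours one protein can start occupying its relatives as the dose rises, and the detector adds them together.

So the modest dose risks undercounting IIa, while saturation may add IIb to the total. IV.3 can do this on blood cells, though labs report mixed results, and for dendritic cells it's only my suspicion.

I'll saturate, but cover IIb first in every measurement tube. Washed cells, on ice with azide, get Human TruStain FcX, which can preserve specific detection but won't stop this cross-reaction. Next comes unlabeled, aglycosylated anti-FcγRIIb 2B6 (N297Q), at 10 µg/mL for about 15 minutes, then IV.3 without a wash. To check, I'll stain fresh blood cells with and without 2B6: B cells should fall to near background while monocytes hold steady. The same pair of tubes for dendritic cells will estimate their inflation.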